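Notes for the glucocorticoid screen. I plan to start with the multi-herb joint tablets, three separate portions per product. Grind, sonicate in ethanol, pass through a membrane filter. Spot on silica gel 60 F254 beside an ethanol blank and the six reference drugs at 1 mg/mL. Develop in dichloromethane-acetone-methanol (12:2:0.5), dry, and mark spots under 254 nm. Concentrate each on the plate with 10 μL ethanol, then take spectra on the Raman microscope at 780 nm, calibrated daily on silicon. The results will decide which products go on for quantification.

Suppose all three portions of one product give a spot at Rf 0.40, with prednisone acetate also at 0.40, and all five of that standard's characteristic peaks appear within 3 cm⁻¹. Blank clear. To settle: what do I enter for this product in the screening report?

Ethanol will extract plenty of UV-absorbing material from a multi-herb tablet, and some could run at Rf 0.40. Your solvent blank can't exclude that, and three portions would all contain the same interferent, so the spot alone would be weak evidence. To mislead you here, though, a herbal constituent would have to both co-migrate and reproduce all five Raman peaks within 3 cm⁻¹. Co-extracted material is much more likely to add fluorescence, contribute extra bands or bury weak ones. Those effects tend to hide a drug, and you have recovered the full set of peaks three times. Residual ethanol and the plate are equally poor explanations for a steroid's characteristic pattern.

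A closely related steroid outside your six references is the more credible mimic, because compounds sharing a ring system share several strong bands. Even so, changes in ring unsaturation, the group at carbon 11 or esterification generally shift the Rf, the spectrum or both. An analogue matching on both counts is possible but considerably less likely than prednisone acetate itself. It also wouldn't change your decision, since that product would still need to go forward.

I would enter it as "Screen positive for prednisone acetate by TLC-Raman in three of three portions; refer for confirmation and quantification." Record the sample and reference Rf of 0.40, the five peak positions and their agreement within 3 cm⁻¹, and the clear blank, and attach the overlaid spectra. Don't estimate content from the spot or Raman intensity. The follow-up, ideally LC-MS/MS against the reference standard, will confirm the identity and give the amount per tablet.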